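Preparative steps rarely stop at their intended target, and the collateral loss is easily mistaken for a property of the sample. My reading on serum-free heart cultures offers an example. A protease collects the cells that crawl out of the tissue, but probably digests their fibronectin footing too. Later harvests can dwindle as though the tissue had run out, and the advice is to recoat.

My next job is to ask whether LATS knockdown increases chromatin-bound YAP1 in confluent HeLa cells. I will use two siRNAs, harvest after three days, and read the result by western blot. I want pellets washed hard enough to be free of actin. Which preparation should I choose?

I also need to remove one material while sparing its neighbour, and anything weakly secured is liable to go along. My wash buffer is the protease's counterpart, and indirectly bound YAP1 is the fibronectin's. I could lose the very increase I'm seeking, with histones looking normal. Adding protein back would tell me nothing, so my protection must come before lysis.

For nuclear localisation alone I'd fractionate normally. For this job, I'll crosslink rinsed cells with fresh 1 mM DSP in PBS for 30 minutes, quench with Tris, and extract with 6 M guanidine, which removes actin while linked YAP1 remains. After five pellet rinses, I'll cleave with DTT at 70°C for 10 minutes. Reports of washout are mixed, so I'll measure mine with a dish lacking DSP and check the trend by immunofluorescence.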